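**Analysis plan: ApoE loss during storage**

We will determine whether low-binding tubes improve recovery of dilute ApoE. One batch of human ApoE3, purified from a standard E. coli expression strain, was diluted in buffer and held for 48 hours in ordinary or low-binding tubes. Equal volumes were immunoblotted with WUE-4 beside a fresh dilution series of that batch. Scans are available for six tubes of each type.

WUE-4 intensity can misrepresent amount when samples differ in ApoE sialylation, as mammalian medium and lysate may, and such comparisons require neuraminidase and mock digests. This protein was made in E. coli and is not sialylated, so digestion is unnecessary and ordinary densitometry applies.

We will subtract local background, confirm that bands lie within the linear range and interpolate concentrations from the dilution series. Recovery will be measured concentration divided by starting concentration. We will report the difference between tube types with a 95% confidence interval, treating each tube as one replicate.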